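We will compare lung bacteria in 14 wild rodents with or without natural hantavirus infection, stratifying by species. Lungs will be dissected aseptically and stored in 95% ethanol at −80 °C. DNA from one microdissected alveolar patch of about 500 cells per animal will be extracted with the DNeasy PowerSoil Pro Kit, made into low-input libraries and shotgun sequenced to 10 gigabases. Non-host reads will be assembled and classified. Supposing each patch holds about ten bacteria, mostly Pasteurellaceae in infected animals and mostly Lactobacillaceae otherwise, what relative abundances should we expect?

Start with how much bacterial DNA goes into the tube. Ten bacteria hold roughly 20 to 30 femtograms, while 500 rodent cells hold about 3 nanograms, so the bacteria contribute around one part in 100,000. Even with perfect recovery, 10 gigabases would give roughly 100 kilobases of their sequence, or a few hundred 150-base read pairs. That is a few percent of one genome, far too thin to assemble, and extraction losses will reduce it further.

Now imagine that the dissections were clean, the libraries passed quality control, and you obtained a plausible but wrong bacterial profile. The step those checks cannot see is the DNA added by ethanol, microdissection consumables, extraction reagents and library enzymes. Aseptic handling excludes live organisms, but sterile materials still carry DNA. Background would only need to reach about ten genome equivalents to match your signal, and tens to thousands per preparation is a reasonable rough expectation. It will therefore probably dominate. Blanks would help identify it, but subtracting them could not reliably recover such a small signal.

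Host filtering adds a second problem. Wild rodents often match reference genomes imperfectly, and if just 0.1% of host reads escaped, they would outnumber genuine bacterial reads about a hundredfold. Some could be misclassified, creating differences between host species.

I would expect broadly similar, background-dominated profiles in both groups, plausibly featuring Cutibacterium, Ralstonia, Bradyrhizobium or Pseudomonas and varying by batch. Pasteurellaceae and Lactobacillaceae would probably be minor or absent after assembly, even if your supposition is true, so no meaningful percentages can be predicted. Use much larger lung samples, measure bacterial load by 16S qPCR against blanks carried through the whole process, and consider 16S sequencing where load clearly exceeds background. If the alveolar location itself matters, use in situ hybridisation with probes for those two families.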